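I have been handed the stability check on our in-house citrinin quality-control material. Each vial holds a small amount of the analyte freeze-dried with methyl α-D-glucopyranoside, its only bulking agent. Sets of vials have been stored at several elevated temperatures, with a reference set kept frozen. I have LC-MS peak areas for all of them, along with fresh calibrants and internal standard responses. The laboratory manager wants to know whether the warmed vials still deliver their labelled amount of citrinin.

I should quantify the parent as usual and compare warmed vials with frozen ones. Methyl glucoside misleads when it represents starch in a binding experiment, since citrinin can vanish without detectable conjugates. For that question I would heat actual starch, digest it with α-amylase and seek the dehydrated, decarboxylated conjugate at m/z 369.154. Here the glucoside is the very material being tested, and I am inferring nothing about starch. Any loss counts against the label, whatever its route. I will report the percentage remaining at each temperature, with its uncertainty.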